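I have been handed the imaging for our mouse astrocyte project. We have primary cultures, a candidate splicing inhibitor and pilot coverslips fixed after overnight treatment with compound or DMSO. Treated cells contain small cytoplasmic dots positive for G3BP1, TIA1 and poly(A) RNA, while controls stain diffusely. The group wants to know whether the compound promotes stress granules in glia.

The natural first move is to count dotted cells and report an increase. But madrasin puncta carry these same markers while lacking eIF3b, eIF4B and RPS6 and resisting cycloheximide and ISRIB. My controls also have no granules to lose, so I could miss suppression, which splicing inhibition can cause.

Above all, I need a stress challenge. I will run DMSO and compound, each with and without 0.25 mM arsenite for the final 30 minutes, scoring positive cells and granule area at several pretreatment times. Any drop needs confirming with another inhibitor, SF3B1 knockdown and thapsigargin.

To identify the dots, I will take line profiles for eIF3b, eIF4B and RPS6 separately, with arsenite granules as the positive control. I will also test cycloheximide (100 μg/ml, 30 minutes) and ISRIB pretreatment (5 μM, 3 hours), and measure phosphorylated over total eIF2α. I must weigh these together, since noncanonical granules can fail individual tests.

These conditions come mainly from one human cancer line, so I will titrate them in astrocytes. Meanwhile, the dots are "stress-like granules".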